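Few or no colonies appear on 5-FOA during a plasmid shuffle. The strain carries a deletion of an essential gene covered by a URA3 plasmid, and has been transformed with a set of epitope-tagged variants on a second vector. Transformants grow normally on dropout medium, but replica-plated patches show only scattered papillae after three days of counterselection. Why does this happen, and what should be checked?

Most likely the tagged variants do not complement, so cells cannot lose the URA3 plasmid. Papillae are usually ura3 mutants or recombinants, so don't treat them as successful shuffles.

Repeat with untagged wild type and empty vector in the same backbone. If only wild type grows, check variant expression by western, then move the tag, shrink it or add a flexible linker.

If wild type also fails, check the shared promoter and coding sequence, and allow more plasmid loss by growing for a day or two with uracil while selecting for the second vector. Confirm that a ura3 strain grows on your plates, which need uracil alongside 1 g/L 5-FOA.

Spot dilutions and allow five to seven days at 25°C and 30°C, since weak complementation is easily missed at three.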